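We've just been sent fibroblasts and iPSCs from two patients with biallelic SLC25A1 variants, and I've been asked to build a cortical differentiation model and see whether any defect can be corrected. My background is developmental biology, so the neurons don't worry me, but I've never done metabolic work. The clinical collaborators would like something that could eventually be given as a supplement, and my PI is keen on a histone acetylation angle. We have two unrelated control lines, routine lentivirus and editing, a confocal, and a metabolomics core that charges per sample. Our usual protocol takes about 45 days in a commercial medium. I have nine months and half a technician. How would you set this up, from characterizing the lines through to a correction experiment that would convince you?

I'd build this around isogenic pairs and one early, robust phenotype, with citrate and acetate as separate candidate supplements. SLC25A1 exports mitochondrial citrate for acetyl-CoA production, so histone acetylation is plausible, but lipid shortage and 2-hydroxyglutarate (2-HG) accumulation are serious alternatives.

- In months 1 to 3, confirm variants, karyotype, pluripotency and mycoplasma status. Start correcting one allele per patient, which should suffice for a recessive disease, and knock out SLC25A1 in one control. Lentiviral wild-type SLC25A1 is your quick rescue and fallback if editing stalls, though it can silence during differentiation.

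- Meanwhile, learn the metabolic work on fibroblasts, with about 12 samples from patient and rescued cells. Request citrate and separate D- and L-2-HG, since both typically rise in severe disease and routine runs don't distinguish them. Agree on extraction with the core first, and quench quickly in cold 80% methanol.

- In months 3 to 5, run three independent differentiations, sampling around days 12, 25 and 45. Measure PAX6, EdU, cleaved caspase-3, TBR1, CTIP2 and H3K27ac relative to total H3. Check your medium for acetate, citrate and lipids, which could mask a defect, and fix the lots. If nothing appears, try physiological glucose and reduced lipids.

- In months 6 to 8, test citrate at 0.5 to 2 mM from induction, with sodium-matched controls. It restores the native route and has limited clinical precedent, but enters cells poorly and chelates calcium. If your cells lack its transporter, SLC13A5, express it as a proof of principle, test with and without citrate, and confirm uptake. Compare sodium acetate at 0.5, 1 and 5 mM, and a lipid supplement. Acetate may feed a different acetyl-CoA pool, so it could fail or even worsen differentiation, particularly with extra ACSS2. That's uncertain in cortical cultures, so treat corrected lines too. Screen by imaging, and freeze extracts so you only pay to analyze the winner. Keep month 9 for repeats.

I'd be convinced by dose-dependent recovery toward the corrected lines in both patients, scored blind across three differentiations. Citrate rescue should vanish with ACLY knockdown, and acetate rescue with ACSS2 knockdown. The histone claim also needs H3K27ac recovery at affected genes by CUT&Tag, with lipids alone failing to rescue. Acetate failing wouldn't rule it out.

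Include a late-start treatment arm, since patients would be treated after most cortical neurogenesis, and ask the clinicians early what exposure is achievable.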